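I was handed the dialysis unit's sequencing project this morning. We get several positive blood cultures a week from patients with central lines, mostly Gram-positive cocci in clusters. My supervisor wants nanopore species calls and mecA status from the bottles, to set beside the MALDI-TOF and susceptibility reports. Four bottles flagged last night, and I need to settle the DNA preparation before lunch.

My instinct is to spin out the blood cells, but what would that buy? After culture, about two thirds of the DNA should already be microbial. Even flawless host removal would give me only around 1.6 times the useful data, and it can leave dirty extracts that ruin a flow cell. Carryover is the suspected cause, though that is unproven. Either way, I have little to gain.

I'll take 1.5 mL per bottle today and begin the BiOstic Bacteremia protocol with no pretreatment, keeping its own pelleting, bead beating and inhibitor removal.

A normal A260/280 could fool me, so I need both ratios. Anything under 2.2 for A260/230 or 1.8 for A260/280 gets a 1.8× AMPure XP cleanup. If it still fails, I'll leave it out, since every barcode shares the pores.

I'll use 200 ng each, measured by fluorometry, include a negative control and filter human reads in software. For mecA I want 25× coverage, probably 7–8 hours. This first run will also show me our real host fraction and pore survival.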